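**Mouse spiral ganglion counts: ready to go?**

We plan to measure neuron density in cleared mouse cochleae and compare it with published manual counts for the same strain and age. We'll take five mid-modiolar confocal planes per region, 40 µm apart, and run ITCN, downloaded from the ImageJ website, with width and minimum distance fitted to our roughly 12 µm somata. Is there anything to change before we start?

**Best answer**

People usually ask about catching the same neuron in two planes, but a 12 µm soma can't span your 40 µm gap.

I'd look harder at treating a program's output as interchangeable with a person's. An observer dismisses faint specks without thinking, whereas software needs a cutoff to do it. Two programs distributed under one name can use different cutoffs, and so give different answers with every visible setting matched.

ITCN does come in two versions. Yours reportedly offers no detection threshold and runs at 0.0, which in cleared guinea pig cochleae gives about 1.6 times the manual count, probably because weak peaks pass as cells. I would suspect inflation in mouse too. Your animals could then appear to exceed the published densities, or a real deficit could be filled in by false detections.

So make one change and one check first. Install the version from the Center for Bio-Image Informatics at UC Santa Barbara and set its threshold to 0.1, which comes close to hand counting in guinea pig. Then have someone who hasn't seen the output count a subset of the same outlines from each turn. Manual total divided by automated total should be near 1 if the setting suits your images, and otherwise gives you a correction. You may see counts made at 0.0 multiplied by 0.63, but that is a rough whole-cochlea factor for guinea pig, so measure your own for mouse.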